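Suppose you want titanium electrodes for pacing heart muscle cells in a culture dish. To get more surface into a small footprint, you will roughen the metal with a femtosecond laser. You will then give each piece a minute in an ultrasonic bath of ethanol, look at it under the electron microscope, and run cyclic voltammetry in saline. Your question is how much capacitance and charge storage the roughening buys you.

Before you credit anything to the laser, think about that bath. On Pt-10Ir, a platinum-iridium alloy, textured near 10 J/cm², a minute of ethanol sonication snaps off pieces of texture up to about 10 µm long. What remains still looks well textured, so a final picture won't warn you. A jet of CO₂ snow, which is dry ice, takes smaller pieces and leaves more capacitance and generally more charge storage.

Whether titanium behaves this way is something you have to find out. Make six matched electrodes and sonicate three. Texture the other three in segments, spraying each finished segment with snow from a nozzle at about 30° to the stage. Now comes the part to write down: image the very same spots before cleaning, after cleaning and after 45 voltammetry cycles in saline. Micron-sized features that go missing have broken off.

This ranks the cleaners without telling you why their electrical results differ, and a tie can mean both do damage. If snow keeps more texture, capacitance or charge storage with comparable stability, adopt it. Otherwise, stay with the bath.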